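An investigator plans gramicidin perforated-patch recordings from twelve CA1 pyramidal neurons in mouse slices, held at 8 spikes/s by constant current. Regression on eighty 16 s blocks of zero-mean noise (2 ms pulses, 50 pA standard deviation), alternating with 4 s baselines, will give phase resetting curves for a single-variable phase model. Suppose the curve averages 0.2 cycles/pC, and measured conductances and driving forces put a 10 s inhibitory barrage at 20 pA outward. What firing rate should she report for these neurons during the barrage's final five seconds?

The phase model's arithmetic is simple: 20 pA is 20 pC/s, and multiplying by 0.2 cycles/pC removes about 4 spikes/s, taking the rate from 8 to 4. The question is whether a sensitivity measured with brief pulses still applies after five seconds of inhibition.

Your zero-mean noise leaves the average rate near 8 spikes/s, so the curve is measured with slow adaptation essentially fixed. CA1 pyramidal neurons have substantial adaptation, including slow afterhyperpolarisation currents, which gramicidin recording preserves well. When the barrage slows firing, those outward currents decline over hundreds of milliseconds to seconds, cancelling part of the inhibition. Reduced M-current and increased h-current would act in the same direction. A single phase variable cannot carry these changes between intervals, and a good fit to the noise blocks would not reveal the omission.

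The size needed is small. Losing just 5 pA of adaptation current restores 1 spike/s, and 10 pA halves the predicted effect. Such changes are quite plausible when these cells' firing rate falls substantially, and they will be largely established by the final five seconds.

She should therefore not report 4 spikes/s as the neurons' late rate. I would expect an initial dip towards that value followed by partial recovery, to roughly 6 spikes/s, although these data cannot fix the number. She should apply the barrage, or a 10 s, 20 pA outward step, in the same cells and report the measured rate over the last five seconds, labelling 4 spikes/s as the prediction without adaptation.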